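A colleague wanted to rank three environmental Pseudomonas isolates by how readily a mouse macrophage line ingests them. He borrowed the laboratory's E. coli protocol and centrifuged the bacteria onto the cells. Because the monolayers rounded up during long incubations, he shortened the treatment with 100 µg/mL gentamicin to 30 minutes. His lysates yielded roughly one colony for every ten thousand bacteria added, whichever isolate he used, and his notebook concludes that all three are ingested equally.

The conclusion is premature. At such low recovery, a few uningested bacteria escaping the shortened treatment could supply most colonies and mask differences. Bordetella bronchiseptica can need about 1 mg/mL over 30 minutes, although that figure may not transfer to Pseudomonas.

He should expose each full inoculum, without cells, to 0.25–2 mg/mL for those 30 minutes, remove the drug, and plate the entire sample. He should then repeat the ranking at the lowest reliably sterilizing dose. He should also omit centrifugation, since these isolates appear cytotoxic and injured cells admit the antibiotic.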